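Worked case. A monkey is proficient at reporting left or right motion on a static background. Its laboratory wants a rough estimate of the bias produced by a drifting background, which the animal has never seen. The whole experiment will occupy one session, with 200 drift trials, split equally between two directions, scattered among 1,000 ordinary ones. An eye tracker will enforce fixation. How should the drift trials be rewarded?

Pursuit of the background can be set aside because fixation is enforced. The design does, however, attach rewards to judgments that are expected to be biased, and learners adjust their answers when a bias costs them. Over long training, monkeys acquire a criterion for each background that hides part of the illusion, even with random rewards on ambiguous trials. Such work needs a reward boundary that follows the estimated perceptual shift.

That compensation builds over thousands of trials and many sessions. This animal will meet each drift direction only a hundred times, all on one day, which gives little opportunity to distort a rough estimate. The conventional scheme is therefore suitable. Reward clear directions by their physical value, reward ambiguous ones at random, and fit the curves afterwards, reading each shift against the static trials.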